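Gold clusters grown inside the blood protein albumin glow red, and slightly less brightly if the albumin has been defatted. Fatty acids riding on the ordinary protein help, probably by altering the clusters' surroundings. A cleaner grade can thus lack something that was doing useful work.

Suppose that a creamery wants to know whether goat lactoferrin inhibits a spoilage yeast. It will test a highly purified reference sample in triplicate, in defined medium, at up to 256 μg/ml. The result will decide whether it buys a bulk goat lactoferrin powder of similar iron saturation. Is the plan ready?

Here too, grades sharing a name may differ in minor components that affect performance. The reference sample corresponds to defatted albumin, and protein fragments to the fatty acids, though the chemistry is unrelated. The creamery could reject an effective powder without ever testing it.

With cow lactoferrin, similar capacity to bind iron doesn't ensure similar potency. Intact protein can remain roughly 16-fold weaker than fragment-rich powder even when it carries less iron, probably because certain fragments are strongly antifungal. That powder's activity survives dialysis yet disappears on iron loading, so those tests alone can mislead.

For goat protein this is only a suspicion, but the plan should check it. Examine both materials for fragments on a gel, at 2 and 100 μg per lane. Test each untreated, iron-depleted and iron-loaded, up to 1,024 μg/ml, and base the purchase on the powder's own result.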